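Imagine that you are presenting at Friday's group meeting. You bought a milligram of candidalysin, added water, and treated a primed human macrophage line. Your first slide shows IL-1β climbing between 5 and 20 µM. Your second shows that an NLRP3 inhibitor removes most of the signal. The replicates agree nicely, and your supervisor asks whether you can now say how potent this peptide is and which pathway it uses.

Synthetic candidalysin in water is largely a suspension of particles a few micrometres across. That affects both slides. You can underestimate potency roughly tenfold, and macrophages that swallow particles can activate NLRP3 for that reason alone. A strongly positive hydropathy score is your warning with other peptides.

The most important step is to put dry powder directly into neat DMSO. Heating, diluting or adding some DMSO afterwards won't repair an aqueous stock. For 1 mM, multiply net milligrams by a million and divide by molecular weight to get microlitres. Here that is 302 µL per milligram.

Next, make a DMSO series at a hundred times your final doses. Dilute each 1:50 in serum-free medium and add 50 µL to 50 µL on the cells. Match the resulting 1% DMSO in controls and confirm that it is tolerated. Try 0.1–10 µM for three hours, reading IL-1β and LDH. Work on the rising limb, probably around 1 µM or lower, because high doses can give less cytokine.

Now look at your dilutions at 200× beside vehicle and a soluble peptide. You should see no microparticles, although nanoparticles may remain. Spin 100 µL of stock at 100 × g for five minutes, lift off 80 µL, and restore the rest to 100 µL with the same solvent. Test equal volumes of both fractions and unspun stock. Activity that sinks belongs to insoluble material.

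Only then address mechanism. Apply 2 µM MCC950 an hour ahead, with nigericin as your positive control. If only the particulate preparation is blocked, suspect an artefact. Cathepsin B and phagocytosis inhibitors cannot make this distinction. Finally, confirm 17-kDa IL-1β by immunoblot.

The supporting evidence is limited and other labs do not all agree, so compare the preparations yourselves. Candidalysin secreted during infection may still activate NLRP3.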